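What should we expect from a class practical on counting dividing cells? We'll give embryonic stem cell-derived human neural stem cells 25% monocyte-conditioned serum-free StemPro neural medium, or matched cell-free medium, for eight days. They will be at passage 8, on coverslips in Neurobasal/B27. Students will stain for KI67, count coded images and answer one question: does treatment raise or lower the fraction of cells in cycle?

Whenever a stimulus is tested in only one medium, I ask whether that medium lets the relevant response show, since cells can display one effect while another stays hidden. Your combination is a case in point. Through some unidentified mechanism, Neurobasal/B27 can keep neuronal and glial markers from rising with monocyte-conditioned medium.

To mislead anyone, though, that masking has to feed into a conclusion about differentiation. Your students are asking only about the cycling fraction, and KI67 falls in Neurobasal/B27 as well as in a base that reveals differentiation. Masking may well occur on their coverslips without changing their answer.

Expect a smaller share of KI67-positive nuclei in the treated cultures. Keep your medium, run the practical as written, and have the class report reduced proliferation relative to the matched control.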